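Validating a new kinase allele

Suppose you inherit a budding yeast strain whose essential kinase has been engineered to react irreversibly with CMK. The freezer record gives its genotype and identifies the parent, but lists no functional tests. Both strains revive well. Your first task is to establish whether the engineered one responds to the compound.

Most people would dose a flask once and follow its optical density. However, inhibition in liquid can fade within about one cell cycle, making a responsive strain look resistant. Instead, spot serial dilutions of both strains on 10 µM CMK agar and DMSO agar. Plates can sustain inhibition for days, probably because few cells share plenty of drug. Look for poor growth only in the engineered strain on CMK. For liquid work, assay substrate phosphorylation at 15 minutes or redose every 20–30 minutes. Laboratories report mixed results, so compare both formats yourself.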